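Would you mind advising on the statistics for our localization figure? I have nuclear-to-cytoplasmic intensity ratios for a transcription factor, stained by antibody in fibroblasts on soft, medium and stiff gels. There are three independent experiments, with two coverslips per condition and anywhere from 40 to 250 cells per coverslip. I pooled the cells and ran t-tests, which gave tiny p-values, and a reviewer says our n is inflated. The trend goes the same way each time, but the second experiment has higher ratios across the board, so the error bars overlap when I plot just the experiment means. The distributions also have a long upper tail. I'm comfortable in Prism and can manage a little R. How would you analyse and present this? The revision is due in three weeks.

The reviewer is right: your n is three. I'd analyse log ratios with experiment as a block, which handles both the long tail and the higher second experiment.

- Log-transform each cell's ratio, average per coverslip, then average the two coverslips, giving nine values.
- In Prism, enter experiments as rows and stiffnesses as columns. Run repeated-measures one-way ANOVA, assuming sphericity, since three experiments can't usefully estimate a correction.
- Follow with Tukey's comparisons, and back-transform the differences to report fold changes with 95% confidence intervals and exact p-values. A linear trend test is more powerful if an ordered response was your original hypothesis.

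Present a SuperPlot, with faint individual cells on a log axis, coloured by experiment, and large experiment means joined across stiffnesses. Overlapping error bars don't matter, because the test uses differences within experiments. Give the numbers of cells, coverslips and experiments in the legend.

A mixed model in R is an alternative if you need cell-level covariates such as spread area. Include random effects for experiment, experiment by stiffness and coverslip, but expect little extra power.

If a fourth experiment fits into three weeks, commit to it before reanalysing and include it whatever it shows. Tell the reviewer that you agree and now treat independent experiments as the unit of replication.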